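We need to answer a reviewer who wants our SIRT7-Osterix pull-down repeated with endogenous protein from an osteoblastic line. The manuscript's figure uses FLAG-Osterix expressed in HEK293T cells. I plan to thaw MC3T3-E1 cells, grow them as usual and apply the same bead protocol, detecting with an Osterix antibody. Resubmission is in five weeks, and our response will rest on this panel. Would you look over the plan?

Make one change: treat the living MC3T3-E1 cells with nicotinamide, a sirtuin inhibitor, before harvesting. Your HEK293T protocol needs no such step, as Osterix overexpressed there binds strongly anyway. From untreated MC3T3-E1 cells, however, SIRT7 brings down little Osterix, which could seem to undermine your paper. After pretreatment, it captures the endogenous protein.

Why should that be? Most likely the cells' sirtuins strip off acyl groups that help the bait bind, though nicotinamide might instead increase the soluble Osterix available. Your decision doesn't depend on which is right, since both call for treatment before lysis.

Begin with a few dishes at 10 mM for 24 hours. Those conditions come from raising Osterix acylation in primary osteoblasts, so adjust them as necessary. Combine 500 µg of lysate with 30 µg of immobilized SIRT7, leave overnight at 4°C without adding NAD⁺, and wash five times. Show input and tag-only lanes beside the pull-down.

Build the new panel from pretreated cells, and state the treatment in both the legend and your reply.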